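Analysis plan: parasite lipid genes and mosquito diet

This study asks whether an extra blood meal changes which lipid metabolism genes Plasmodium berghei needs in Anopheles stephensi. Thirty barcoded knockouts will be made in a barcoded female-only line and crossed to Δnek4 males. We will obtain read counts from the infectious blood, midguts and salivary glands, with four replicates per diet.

These counts arise from parasites carrying two barcodes apiece, so inheritance predicts that background / (background + target) reads will equal 50%. However, the sterility mutation may also act after fertilization, which blood checks cannot reveal. Δmap2 tends to give a stable half in blood but lower, widely scattered shares in oocysts and sporozoites. We will therefore use Δhap2. Because support for that choice is limited, a pilot will measure the share for every replicate, stage and diet. A decline, or scatter well beyond that in blood, will trigger a change of donor before diets are compared.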